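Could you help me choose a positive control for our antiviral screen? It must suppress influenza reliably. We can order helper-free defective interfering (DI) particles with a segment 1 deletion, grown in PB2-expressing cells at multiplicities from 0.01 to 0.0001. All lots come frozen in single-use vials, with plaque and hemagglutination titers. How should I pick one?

Repeated thawing is the usual worry with a standard, but single-use vials dispose of that. My concern is that the certificates describe less than you need. When a test covers only some requirements of a job, things that cannot do the job still pass. Bacterial genes scored as active because their reading frame is intact are an example: one extra amino acid can disable the enzyme, for unknown reasons.

Your titers show growth and red-cell binding, while suppression requires the DI segment. Since the producer cells provide PB2, that segment is dispensable, and a weak control could look excellent on paper.

Lots grown at very low multiplicity can have normal titers yet suppress over tenfold less, probably because particles without the segment multiply. Request samples, starting with the 0.01 lot. Measure DI RNA by RT-qPCR across the deletion junction, relative to segments 5 and 8. Then test suppression in non-complementing cells at a challenge multiplicity of 0.01, reading plaques on non-complementing cells too. Order the lot that suppresses best.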